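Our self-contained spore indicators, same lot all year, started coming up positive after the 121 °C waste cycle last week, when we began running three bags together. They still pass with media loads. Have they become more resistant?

Almost certainly not. The same lot still passes with media, so the indicators are probably reporting a real failure. Three bags together trap air and heat slowly, even while the chamber reads 121 °C.

Treat those loads as unsterilised. Hold and reprocess what you still have, and tell your biosafety officer today, particularly if any has left the building. Go back to the previous loading and check these in order:

- Crowding is the likeliest cause. Put bags in separate shallow trays with space between them, no more than about two thirds full.
- Steam may not be getting inside. Leave the necks loose, add around 250 mL of water to dry waste if your procedure allows, and use a vacuum waste cycle if available.
- Air removal may be faulty, which media loads can hide. Clean the drain strainer, and call the engineer if a single bag also fails.

The quickest test is one bag versus three, with indicators buried centrally in clean dummy waste, another outside the bags and an unprocessed positive control. A wire tied to each makes retrieval easy. If only the buried ones in the three-bag run fail, you have confirmed poor penetration.

If you need three bags per run, try a 60 to 90 minute hold and require three consecutive passes before adopting it.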